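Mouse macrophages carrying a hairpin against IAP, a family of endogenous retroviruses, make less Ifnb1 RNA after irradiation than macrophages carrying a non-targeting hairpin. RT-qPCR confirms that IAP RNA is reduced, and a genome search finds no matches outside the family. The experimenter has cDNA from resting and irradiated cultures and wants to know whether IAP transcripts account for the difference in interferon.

At steady state, a family's RNA level equals its transcription rate divided by its decay constant. Sequence matching predicts only hairpin-driven decay. Transcription can depend on interferon and NF-κB, which retroviral double-stranded RNA activates. Hence removing IAP RNA could lower an unmatched family by slowing its transcription.

That loop is hypothetical, so measure its predicted consequence. For about five other expressed families, however distant, calculate the remaining fraction, 2^(−ΔΔCt), against reference genes and non-targeting cells in both conditions. If these also decline, ascribe the interferon loss to several reduced families following IAP targeting.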